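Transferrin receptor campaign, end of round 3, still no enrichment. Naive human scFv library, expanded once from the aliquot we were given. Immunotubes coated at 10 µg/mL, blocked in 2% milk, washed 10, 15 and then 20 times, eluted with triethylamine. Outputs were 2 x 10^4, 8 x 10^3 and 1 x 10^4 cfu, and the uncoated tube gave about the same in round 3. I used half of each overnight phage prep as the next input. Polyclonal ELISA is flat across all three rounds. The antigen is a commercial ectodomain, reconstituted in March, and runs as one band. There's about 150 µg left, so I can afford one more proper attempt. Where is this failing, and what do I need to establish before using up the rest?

I'd suspect the input phage first, since your outputs are at background and you mention no input titers. Before panning again, check these in order:

1. Titer the saved preps. You want about 10^12 cfu going in, so fix the rescue if they're low.
2. Check 24 starting clones by PCR, sequence several, and confirm display by anti-tag blot. If most lack intact inserts, or the expansion undersampled the library, get a fresh aliquot.
3. Test 1 to 2 µg of coated receptor for holo-transferrin binding, since one band doesn't establish folding. If it binds only in solution, biotinylate it and select on streptavidin beads at 100 nM. If neither works, replace it.

Commit the rest once the library enriches on a control antigen, and use just five washes in round 1.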